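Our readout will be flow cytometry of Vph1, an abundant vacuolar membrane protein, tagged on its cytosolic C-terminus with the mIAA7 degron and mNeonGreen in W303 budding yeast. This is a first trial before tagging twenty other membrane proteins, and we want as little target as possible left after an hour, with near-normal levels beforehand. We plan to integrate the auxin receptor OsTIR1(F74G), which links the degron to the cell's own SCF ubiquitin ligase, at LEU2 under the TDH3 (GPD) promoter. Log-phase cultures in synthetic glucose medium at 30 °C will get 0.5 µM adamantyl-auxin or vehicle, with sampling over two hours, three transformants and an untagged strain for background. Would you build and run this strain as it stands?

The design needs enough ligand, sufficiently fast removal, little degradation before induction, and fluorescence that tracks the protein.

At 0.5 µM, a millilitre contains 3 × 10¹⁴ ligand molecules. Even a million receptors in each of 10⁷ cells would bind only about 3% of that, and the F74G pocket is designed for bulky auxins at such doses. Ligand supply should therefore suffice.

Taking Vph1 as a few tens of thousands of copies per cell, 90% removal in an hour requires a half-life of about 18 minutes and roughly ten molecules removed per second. Even at one target per minute each, some six hundred working ligases would meet that demand. TDH3 could plausibly supply hundreds of thousands of receptors, so the issue is what the remainder would do. Each needs an endogenous SCF core to be productive, and those cores are limited and shared with native F-box proteins. Unassembled receptors might still bind the degron and compete with complete ligases, making depletion worse as expression rises.

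These rough numbers cannot establish that such competition occurs, and it is still a hypothesis. What follows is empirical knowledge rather than deduction: raising this receptor from ADH1 to TDH3 levels generally buys nothing, tends to increase degradation without ligand, and for some targets leaves more protein after induction. ADH1 is typically enough to remove well over 90% of a protein in Vph1's abundance range within an hour.

The strain should therefore be built with ADH1 driving OsTIR1(F74G), with the other conditions unchanged. Because the penalty varies between targets and has been examined for only a few, the pilot should carry one TDH3 comparison, judged by the signal remaining at sixty minutes. It should also include tagged cells lacking the receptor, since neither vehicle nor untagged cells define the normal starting level.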